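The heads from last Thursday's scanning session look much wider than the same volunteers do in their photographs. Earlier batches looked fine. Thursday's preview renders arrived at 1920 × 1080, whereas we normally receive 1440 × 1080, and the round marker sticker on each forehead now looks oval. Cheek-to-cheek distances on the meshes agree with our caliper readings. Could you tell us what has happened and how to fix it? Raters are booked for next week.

Thursday's renders have almost certainly been stretched from 4:3 to 16:9, making everything a third too wide. That explains the oval stickers, and the caliper agreement shows that the meshes are sound, so nobody needs rescanning.

1. Open an original file in an image editor and measure a sticker facing the camera. A width about 1.33 times its height confirms the stretch. If it is round there, correct the scaling in your viewer or display instead.
2. Have the batch rendered again at 1440 × 1080 with square pixels, using the camera and export preset from an earlier batch. A wider frame alone normally just adds background, so look for a pixel aspect setting or an export step that stretches to fit.
3. If new renders can't arrive in time, resize copies to 1440 × 1080 with the aspect ratio lock off. This is fine for rating, provided the stretch measured 1.33. Cropping would leave the distortion in place.
4. Check that the stickers are round and that head size and framing match earlier batches, then replace any morphs or image measurements made from the stretched files.

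You can keep next week's bookings. Before the first session, view a corrected head in the rating software on each monitor, because full-screen display on a widescreen can reintroduce the same stretch.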